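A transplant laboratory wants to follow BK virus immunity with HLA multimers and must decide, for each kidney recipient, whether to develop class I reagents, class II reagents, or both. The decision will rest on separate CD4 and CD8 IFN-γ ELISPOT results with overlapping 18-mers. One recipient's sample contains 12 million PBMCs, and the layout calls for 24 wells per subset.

1. How can this sample inform both choices?

Separate it once with anti-CD8 Dynabeads. Bound CD8 cells respond well without added presenting cells, and unbound cells supply the CD4 assay. Each fills 24 wells, twice what split depletions allow.

2. Which doses protect the decision?

Give CD8 wells 3.3 µg/ml per peptide and CD4 wells 0.33 µg/ml. Using the low dose throughout could hide class I targets.

3. What could wrongly exclude class II reagents?

High dosing or plating CD4 cells on beads may each reduce counts roughly threefold. Evidence is sparse, so check in known responders.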